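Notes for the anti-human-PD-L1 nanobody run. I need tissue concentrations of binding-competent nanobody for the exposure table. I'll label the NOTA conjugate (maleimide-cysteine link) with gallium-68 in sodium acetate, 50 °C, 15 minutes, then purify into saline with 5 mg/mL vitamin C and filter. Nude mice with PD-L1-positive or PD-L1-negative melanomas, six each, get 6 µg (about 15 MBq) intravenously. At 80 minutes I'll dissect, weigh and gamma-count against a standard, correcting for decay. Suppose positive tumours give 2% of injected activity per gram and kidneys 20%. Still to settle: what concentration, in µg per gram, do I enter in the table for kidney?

Ga-NOTA is a residualising label. Nanobodies are rapidly filtered, taken up by proximal tubules and digested in lysosomes, where labelled fragments stay trapped. Breakdown in buffer or blood should be minor, since Ga-NOTA is very stable, vitamin C limits radiolysis and maleimide exchange is slow relative to 80 minutes. That is ample time for renal digestion, however, and the counter cannot distinguish fragments from functional protein.

So 20% per gram × 6 µg gives 1.2 µg-equivalents/g, probably well above the binding-competent concentration. I'll enter "not determined" for kidney and list 1.2 separately as total label-derived material. A real value needs radio-size-exclusion chromatography and a PD-L1 binding assay on fresh kidney extract.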